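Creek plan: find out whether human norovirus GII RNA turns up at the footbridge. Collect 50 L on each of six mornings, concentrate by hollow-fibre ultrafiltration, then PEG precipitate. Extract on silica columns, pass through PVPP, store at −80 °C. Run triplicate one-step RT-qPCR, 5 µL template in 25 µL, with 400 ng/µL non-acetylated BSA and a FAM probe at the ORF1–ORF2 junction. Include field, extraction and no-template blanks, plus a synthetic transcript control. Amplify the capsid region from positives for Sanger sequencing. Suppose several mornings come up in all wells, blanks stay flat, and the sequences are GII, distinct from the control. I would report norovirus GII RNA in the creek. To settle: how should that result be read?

A FAM signal tells us that probe was cleaved during amplification, so we should ask what could produce it if the creek held no norovirus. The synthetic transcript is the most obvious source, followed by carried-over product. Flat field, extraction and no-template blanks argue against general contamination, and capsid sequences distinct from the control argue directly against that transcript being the source. Sporadic carryover is also a poor explanation for every well coming up on several mornings while the blanks stay clean.

Concentrating 50 L brings along humic material and plenty of unrelated nucleic acid. Humics inhibit the enzymes and quench fluorescence, and PVPP and BSA may not fully overcome that. However, those effects hide signal, so they would weaken a negative result or a concentration estimate without undermining these positives. Nonspecific amplification is unlikely to cleave a specific junction probe repeatedly, and it would not also give us a norovirus capsid sequence. The BSA is an unlikely source of GII template, and it is present in the blanks anyway.

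We should also consider what the sequence identifies. Some GII genotypes circulate in pigs, so the genogroup alone does not prove a human source, although the capsid reads will usually resolve the genotype. The proposed statement says only norovirus GII RNA, so it holds either way. Likewise, RNA can persist in damaged particles, but we are making no claim about infectivity. A mixture of strains could blur the Sanger traces, yet in the outcome described they were readable enough to assign.

I would go ahead as planned and report that norovirus GII RNA was detected at the footbridge on those mornings. I am highly confident in that reading, because the risk of contamination or cross-reaction producing all these observations together is small. It does not establish infectious virus, the source, or absence on the mornings that were negative.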